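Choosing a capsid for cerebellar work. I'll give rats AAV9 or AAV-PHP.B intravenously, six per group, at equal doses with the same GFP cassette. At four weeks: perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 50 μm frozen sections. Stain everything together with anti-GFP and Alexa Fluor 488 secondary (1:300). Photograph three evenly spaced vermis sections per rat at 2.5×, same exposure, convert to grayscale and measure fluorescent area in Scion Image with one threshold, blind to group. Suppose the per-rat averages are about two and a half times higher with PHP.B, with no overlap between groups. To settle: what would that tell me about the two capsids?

The obvious reading is that PHP.B transduces the rat cerebellum more extensively than AAV9 at the same intravenous dose.

Autofluorescence or nonspecific antibody binding could put some GFP-negative tissue above threshold. To create this difference, though, background would have to be consistently much higher in the PHP.B rats. Both groups share the same fixation, staining run, exposure and threshold, and are measured blind, so there is no good reason to expect that. Shared background would add a similar area to each group and tend to pull the ratio towards one. Random variation in perfusion or staining is also very unlikely to separate six rats completely from the other six.

The straightforward reading holds. PHP.B gives about two and a half times the GFP-positive area in the vermis at four weeks, a measure of the extent of expression rather than a count of transduced cells. With this dose, route and cassette, it is the better of the two capsids for cerebellar coverage in these rats.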